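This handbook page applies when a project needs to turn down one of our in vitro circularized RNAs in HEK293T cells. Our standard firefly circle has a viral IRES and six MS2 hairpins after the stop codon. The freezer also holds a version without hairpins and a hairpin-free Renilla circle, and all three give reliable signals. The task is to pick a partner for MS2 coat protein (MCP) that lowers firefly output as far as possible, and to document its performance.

1. Build CNOT7 and DCP1A fusions first. Each can lower a synthetic circle's output by more than 90%, although the circle offers no tail to shorten or cap to remove. The obvious choice, the circle-decay factor YTHDF2, tends to give less than half. That expectation is for backspliced circles, so the comparison is rough.

2. Select any further candidates by demonstrated repression. Enzyme function misleads here, because CNOT7 works with its active site disabled and DCP2 seems inactive on plasmid reporters. Members of one complex are not interchangeable. TOB2, CNOT2, CNOT4 and ZC3HAV1 are reasonable additions, with support from plasmid assays.

3. Prepare effectors as capped, tailed mRNA, and use the synthetic circles as targets. Plasmid reporters can also respond through splicing or their linear precursor.

4. Digest the circles with RNase R and inspect them by electrophoresis. The enzyme enriches circles without guaranteeing purity.

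5. Plate 20,000 cells per well in a 96-well plate one day ahead. Transfect 100 ng per well at six parts effector, one part firefly circle and one part Renilla circle. Renilla corrects for delivery.

6. Read at 48 hours. Report the effector's firefly/Renilla ratio divided by that of Flag-MCP, which accounts for coat protein binding alone. A value near or below 0.1 is typical. Follow up with time and dose series to find the onset and the smallest amount that works.

7. Repeat with the hairpin-free firefly circle, and inspect raw Renilla. Both should be unaffected, or the effect is not specific to tethering.

8. Quantify the circle by RT-qPCR across its junction before reporting degradation. Less protein from the same amount of RNA suggests translational repression, but circles stuck in endosomes can conceal decay.

9. Use CNOT7 D40A only to ask whether catalysis matters. As a negative control, it would make a working repressor look ineffective.

10. Revalidate after changing cells, IRES or hairpin position. The evidence covers a single luciferase system and establishes neither complete shutoff nor a mechanism.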